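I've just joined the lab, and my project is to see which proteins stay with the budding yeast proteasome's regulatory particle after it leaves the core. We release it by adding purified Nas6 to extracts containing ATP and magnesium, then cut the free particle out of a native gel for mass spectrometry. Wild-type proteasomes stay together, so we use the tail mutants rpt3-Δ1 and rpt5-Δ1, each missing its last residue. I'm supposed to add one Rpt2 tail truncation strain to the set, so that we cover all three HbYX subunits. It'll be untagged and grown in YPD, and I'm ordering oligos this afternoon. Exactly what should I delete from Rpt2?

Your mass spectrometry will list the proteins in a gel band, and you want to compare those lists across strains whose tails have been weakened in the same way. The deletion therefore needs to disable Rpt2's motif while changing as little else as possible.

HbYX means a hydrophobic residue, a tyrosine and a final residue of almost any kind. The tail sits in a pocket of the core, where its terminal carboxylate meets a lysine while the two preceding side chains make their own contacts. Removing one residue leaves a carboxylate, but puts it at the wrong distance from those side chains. When you add Nas6, the regulatory particle comes away only if its remaining contacts with the core are weak enough. Otherwise it runs with intact proteasomes, above the band you cut. So what could a shortened Rpt2 tail still hold on to? It normally ends in Leu-Tyr-Leu, and taking one residue leaves two side chains that might still bind, even with the carboxylate misplaced. Your other mutants cannot settle this, because their tails use different pockets. Taking all three removes the doubt about those side chains, and a slightly unmatched allele costs you far less than an empty band.

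How much release follows could not have been predicted and had to be measured, though the data are still sparse. The single deletion in Rpt2 tends to resist Nas6, for reasons not established. The full motif deletion leaves enough proteasome to work with and does come apart, although less readily than the Rpt3 and Rpt5 mutants.

Order oligos to remove the final three codons, Leu-Tyr-Leu, and retain the stop. Because the yield could be low, first compare treated and untreated rpt2-Δ3 extract on a native immunoblot.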